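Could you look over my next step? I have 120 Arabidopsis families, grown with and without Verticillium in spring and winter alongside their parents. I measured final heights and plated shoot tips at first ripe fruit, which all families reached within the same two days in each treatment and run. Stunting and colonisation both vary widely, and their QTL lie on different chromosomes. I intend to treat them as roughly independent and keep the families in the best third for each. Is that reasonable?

Yes, go ahead. Separate QTL can mislead when families develop at different speeds, because slow families may be both more stunted and less colonised. That creates a correlation equal to roughly the product of each trait's correlation with development time. Your families, controls included, mature within two days of each other, so there is practically no variation in timing to connect the traits. You have no need to adjust for it.

1. Express each family's height as its inoculated mean divided by its control mean, so that naturally short families are not counted as stunted.

2. Express colonisation as the percentage of shoot tips yielding fungus. Your samples are already matched for stage. If many families approach 100%, quantitative PCR would separate them better, but plating suits the lightly colonised ones that you want to keep.

3. Plot the two scores against each other, calculate their ordinary correlation, and bootstrap families for an interval. Expect little association. Mapping can miss small shared effects, so the plot is worth making, and you can read it at face value.

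4. Do this separately for spring and winter, using the parents as references. Stunting ranks can change with season, so favour families that perform well in both runs.

5. Keep a separate map for each trait and check that the peaks recur. If those for relative height do not, map inoculated height with any genetic dwarfs removed, and confirm that the resulting loci do not appear in the controls.

6. Apply your two thresholds. With independent traits, about one family in nine falls in the best third for both, which means roughly 13 of your 120 in a given run. Expect fewer to qualify in both seasons.

Retest the shortlisted families for height and colonisation before crossing them, since neither score can stand in for the other.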